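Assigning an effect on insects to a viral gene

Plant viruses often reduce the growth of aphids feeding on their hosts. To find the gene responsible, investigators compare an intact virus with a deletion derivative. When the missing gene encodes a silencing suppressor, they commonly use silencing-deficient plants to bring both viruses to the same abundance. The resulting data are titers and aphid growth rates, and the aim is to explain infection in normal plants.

Equalizing titer does not guarantee that the cause of poor growth is preserved. The host mutation may replace deterrence with toxicity, and both produce light aphids. Similar growth therefore establishes neither the suitability of the host nor the irrelevance of the gene.

Include both viruses and a mock treatment in each genotype, and add two measurements. Use electrical penetration graphs to time phloem ingestion. Also transfer weighed nymphs, controls included, to healthy wild-type plants and calculate (ln final weight − ln initial weight)/days over a second interval. Evaluate both against mocks from the same genotype.

Deterrence appears as lowered ingestion followed by recovery. Toxicity is inferred from normal or raised ingestion and failure to recover. No other pairing is diagnostic.

Attribution rests on which treatment shares the mechanism of intact virus in normal plants. When the deletion derivative shares it at restored titer, the gene is not needed to trigger the response, though it may sustain accumulation. Evidence for such switching comes from few biological combinations, so these assays must establish the mechanisms in each new system.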